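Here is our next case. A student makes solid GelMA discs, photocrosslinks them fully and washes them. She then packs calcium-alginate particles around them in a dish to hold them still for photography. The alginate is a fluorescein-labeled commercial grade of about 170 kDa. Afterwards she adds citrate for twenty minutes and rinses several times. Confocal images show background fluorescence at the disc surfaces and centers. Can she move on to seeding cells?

Images like these arise when citrate captures calcium and the freed, labeled chains wash away. Trouble comes when GelMA is crosslinked around the particles. Long chains can then stay trapped, and you would shorten them beforehand by heating. Labs report mixed results with that remedy, so you would check it by imaging the center.

But her discs were cured before they ever met alginate. The particles sat outside, with no network between them and the bath. An ordinary citrate wash is appropriate, and her images agree. With the citrate rinsed out, she can seed.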